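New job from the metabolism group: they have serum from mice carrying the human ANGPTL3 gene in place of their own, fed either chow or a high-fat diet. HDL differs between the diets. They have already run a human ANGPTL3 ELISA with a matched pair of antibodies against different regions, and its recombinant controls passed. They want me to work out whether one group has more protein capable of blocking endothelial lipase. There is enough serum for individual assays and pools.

What I need is the trimer concentration, because that is the inhibitory form. Recombinant controls are mostly trimer, but human serum seems to hold mostly full-length monomer. Their antibody pair counts both and could overstate trimers more than twofold with every control passing. Monomer predominance rests on little human material, and inactivity is inferred from mutants in vitro, so I must establish the distribution in these mice.

1. I will divide one N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. This is the crucial choice: once captured, a monomer has no epitope left for detection.
2. I will calibrate with human wild-type protein checked by mass photometry. For intact trimer, nM equals ng/mL divided by 190.
3. I will run each diet's pool over Superdex 200 and assay fractions for trimer, total ANGPTL3 and ANGPTL3/8. Trimer should peak early, with ANGPTL3/8 slightly behind. If the mice resemble people, the total assay will show a larger, overlapping monomer peak.
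4. I will repeat this with separate wild-type and L124A spikes. Wild type should lift the trimer peak. The trimerisation-defective mutant should lift the second total peak while hardly moving the trimer signal.
5. I will confirm monomer by immunoprecipitation and blue native PAGE. Size markers will not do, since serum monomer can elute unexpectedly early.
6. I will test purified ANGPTL3/8, whose two ANGPTL3 chains might bridge my antibodies, and either correct for it or switch clones.
7. I will assay individual mice bled after matching fasts, since feeding can shift these forms, and relate HDL to trimer concentration.

My report will also give total ANGPTL3, ANGPTL3/8 and the trimer-to-total ratio in matching units, because diet might change that ratio. I will note that larger oligomers also give signal and that trimer concentration is not a validated predictor of percentage inhibition in the animal.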